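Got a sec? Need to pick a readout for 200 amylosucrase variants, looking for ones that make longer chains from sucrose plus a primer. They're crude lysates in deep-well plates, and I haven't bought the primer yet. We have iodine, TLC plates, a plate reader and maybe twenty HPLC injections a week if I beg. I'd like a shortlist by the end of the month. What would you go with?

I'd use iodine in the plate reader, since longer chains shift the colour towards blue. Buy maltotriose as an affordable primer that doesn't stain.

- Incubate cleared lysates in duplicate with 100 mM sucrose at pH 7 and 30 °C, sampling at 2 hours and overnight. Pilot 0, 1 and 10 mM primer on the parent, since excess primer shortens chains.
- Resuspend before sampling, because amylose precipitates. Dilute into acidified iodine and rank by A620/A540, excluding weak signals. Put parent and empty-vector controls on every plate, and avoid DTT, which bleaches iodine.
- Regrow the best twenty and compare by TLC at similar sucrose consumption, so you don't just select better expressers. Send the best eight and the parent for HPLC.

If nothing stains, screen by TLC instead.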